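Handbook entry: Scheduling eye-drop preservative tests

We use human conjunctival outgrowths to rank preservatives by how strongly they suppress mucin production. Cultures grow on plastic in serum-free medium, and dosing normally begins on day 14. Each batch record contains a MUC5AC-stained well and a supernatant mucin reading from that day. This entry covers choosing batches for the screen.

Both records come from day 14, when staining and release can persist although synthesis has ended, leaving preservatives nothing to suppress.

1. Bank fresh donor epithelium, because losses start early.
2. Compare MUC5AC mRNA and full-size protein (about 500 kDa upward) on days 7 and 14 with that baseline, because these expose fading production.
3. Track stored and secreted mucin per cell protein over equal intervals, because both can fall together.
4. Screen only batches where all four hold up, because otherwise rankings may reflect leftover stores. Reject any lacking transcript.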